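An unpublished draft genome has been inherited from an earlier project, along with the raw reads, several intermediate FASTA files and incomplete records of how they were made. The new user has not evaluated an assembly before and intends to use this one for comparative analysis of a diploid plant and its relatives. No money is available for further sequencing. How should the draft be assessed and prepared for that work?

Use the raw reads to establish which FASTA is most trustworthy, since filenames and dates may mislead. Keep the originals read-only, record checksums and log every command.

- Run seqkit stats on each file for length, sequence count and N50. Headers often reveal which software produced it.
- Check the reads with FastQC or NanoPlot. With Illumina or HiFi data from one individual, estimate genome size and heterozygosity from 21-mers using GenomeScope.
- Run BUSCO on each FASTA with the closest plant lineage, hoping for over 90% completeness, and Merqury with accurate reads, hoping for a QV above 30, ideally 40.
- Map the reads back. Duplicated genes at half depth suggest retained haplotypes, whereas normal depth suggests real duplicates, which are common even in diploid plants. If length and BUSCO duplication jump between versions, check whether the draft was scaffolded with an assembly containing both haplotypes, such as a Supernova megabubbles export. This can add allelic copies that mimic gene family expansion, so the earlier version may be the better starting point.
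- Screen for contaminants with FCS-GX or BlobToolKit, and separate organelle contigs.

Choose the most complete and accurate version with the least false duplication, even if its N50 is lower. Purge or polish only where these checks show a need, and reassess afterwards. If every version is poor, reassembling the existing reads is often easier than repairing them.

Then soft-mask repeats with EDTA and RepeatMasker, and annotate with BRAKER using related proteins and any public RNA-seq. Use one protein per gene for OrthoFinder. A fragmented draft can support phylogenetics, but synteny needs long scaffolds, and apparent gene losses should be checked against the reads.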